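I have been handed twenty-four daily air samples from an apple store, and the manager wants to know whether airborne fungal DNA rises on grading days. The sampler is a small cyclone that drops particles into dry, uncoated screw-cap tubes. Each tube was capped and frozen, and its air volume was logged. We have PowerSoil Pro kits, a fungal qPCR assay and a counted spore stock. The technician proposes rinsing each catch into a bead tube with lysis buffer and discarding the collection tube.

Is anything lost by throwing away the collector? That worry applies when spores are stuck to adhesive film. Soaking them off with acetone or ethanol and extracting the evaporated residue can leave no qPCR signal, so the film itself belongs in the bead tube. These catches, however, are loose dust in uncoated tubes. There is no glue to hold spores or dissolve into the extract, and there is no evaporation step. The technician's plan is right, and I will follow it.

1. I will spin each tube briefly before opening it, to bring dust down from the cap.
2. I will add 800 µL of the kit's lysis buffer, vortex, rinse the walls and move the whole suspension into a bead tube.
3. I will prepare an unused collection tube, a reagent blank and an aliquot of counted spores in the same way.
4. I will beat all tubes with our usual fungal settings, mixing grading days and quiet days within each batch.
5. I will finish the kit protocol and elute everything in the same recorded volume.
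6. I will run replicate qPCR wells beside a tenfold standard series and no-template controls. Diluting a few extracts will show whether the dust inhibits amplification.
7. I will fit Cq = m × log10(copies) + b and check the efficiency, which is 10^(−1/m) − 1.
8. I will calculate total copies as 10^((Cq − b)/m) × elution volume / template volume, then divide by the logged air volume.

Provided the controls behave, I can compare copies per cubic metre between grading days and quiet days. I will show the manager the daily values as well as the difference, and label them as marker copies, since copies per spore vary among fungi.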